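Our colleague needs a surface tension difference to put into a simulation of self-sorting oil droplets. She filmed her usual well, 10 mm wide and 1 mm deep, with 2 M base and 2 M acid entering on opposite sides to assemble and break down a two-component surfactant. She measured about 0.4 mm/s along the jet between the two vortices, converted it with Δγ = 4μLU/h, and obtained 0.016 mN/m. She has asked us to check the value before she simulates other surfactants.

The arithmetic is right, but the conversion assigns the entire speed to the surfactant. Her feeds differ in density by roughly 50 kg/m³. With her depth h and width L, and water's viscosity μ, the buoyancy estimate Δρgh³/(48μL) is about 1 mm/s before dilution. The jet could therefore exist without surfactant, and a model fitted to it would wrongly make the circulation depend on surfactant choice.

She should repeat the recording with each component left out in turn, preserving the depth and both feeds. She should then compare two-minute velocity averages and, independently, droplet clustering. If the vortices persist, the model needs a background flow driven by the feeds. If only clustering disappears, that is the behaviour against which to calibrate the surfactant. Any speed change suggests a further contribution, although the flows need not simply add.

Before coding that background as buoyancy, she should equalise the bath and feed densities with a nearly surface-inactive additive and look for weakening. Heat, salt and any emulsifier remain candidates. Her present value should not be used yet.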